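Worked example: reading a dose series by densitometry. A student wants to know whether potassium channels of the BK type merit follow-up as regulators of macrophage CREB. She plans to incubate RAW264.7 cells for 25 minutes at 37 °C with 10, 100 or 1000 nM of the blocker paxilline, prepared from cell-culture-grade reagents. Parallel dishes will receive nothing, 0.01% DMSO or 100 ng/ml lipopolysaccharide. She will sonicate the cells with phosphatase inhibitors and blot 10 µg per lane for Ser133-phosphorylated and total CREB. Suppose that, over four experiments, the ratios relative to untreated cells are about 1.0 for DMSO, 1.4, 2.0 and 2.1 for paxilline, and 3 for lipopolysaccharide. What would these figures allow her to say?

The telling detail is where the response levels off. It is already present at 10 nM and nearly complete at 100 nM, with little gain from a further tenfold increase. That fits paxilline's nanomolar block of BK channels. Its best-known other action, inhibition of the SERCA calcium pump, generally needs micromolar concentrations.

Since lipopolysaccharide also raises phosphorylated CREB, could paxilline simply be causing general inflammatory activation? Twenty-five minutes leaves little time for cytokines to be made, released and act back on the cells, so it would have to trigger inflammatory signalling directly or carry a contaminant. Meaningful endotoxin contamination is unlikely with clean reagents at these dilutions, and the solvent alone does nothing. An unrelated stimulus would also have to happen to saturate in the range expected for BK block. That is too unlikely to alter a decision about follow-up. Lipopolysaccharide here simply shows that the cells and the assay respond.

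She can say that paxilline raises CREB Ser133 phosphorylation in a concentration-dependent way, to about twice the control level, with a half-maximal effect roughly in the 10 to 20 nM range. The maximum increase above baseline is about half that produced by lipopolysaccharide. Provided the four experiments agree reasonably well, the figures are consistent with BK activity restraining CREB phosphorylation in resting macrophages, and the channels merit follow-up, with knockdown as a natural next step.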